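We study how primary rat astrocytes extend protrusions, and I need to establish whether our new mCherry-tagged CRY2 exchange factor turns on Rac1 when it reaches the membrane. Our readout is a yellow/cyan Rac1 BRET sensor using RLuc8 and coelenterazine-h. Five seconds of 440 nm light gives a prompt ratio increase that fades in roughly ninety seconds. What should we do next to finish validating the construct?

Repeat the test at 490 nm first. Your present light can by itself suppress RLuc8/coelenterazine-h emission and push yellow/cyan upward for up to about two minutes, so even a dead construct could pass.

Use a single 100 ms flash, initially near 55 µW/cm², filtered to exclude wavelengths around 440 nm. This can activate CRY2 without dimming the reporter. Confirm that mCherry relocates, and flash sensor-only astrocytes in substrate too, because these conditions come from HeLa cells. Credit Rac1 only if the rise requires your construct.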